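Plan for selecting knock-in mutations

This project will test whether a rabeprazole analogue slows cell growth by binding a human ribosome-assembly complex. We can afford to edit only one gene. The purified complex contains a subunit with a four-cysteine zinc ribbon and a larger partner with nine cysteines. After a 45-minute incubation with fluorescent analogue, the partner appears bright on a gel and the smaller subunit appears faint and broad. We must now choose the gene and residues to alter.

Gene selection will wait until labelling has been repeated in N-ethylmaleimide (NEM). The adduct is a disulfide that free thiols can relocate, so the bright partner may be a secondary recipient. Editing it could leave the real binding site intact. Quenching afterwards cannot reverse transfer, but early NEM caps the recipients while largely sparing the probe-reactive zinc ligands.

1. We will pretreat complex for 10 minutes at room temperature with 0, 1, 10 or 50 mM fresh NEM, at pH 7.5 without reductants or chelators. This series matters because the benefit is not broadly established.
2. With NEM retained, samples will receive 1 µM fluorescent analogue for 2.5 minutes, followed directly by non-reducing sample buffer.
3. We will identify the target at the lowest dose producing a crisp, selective band, provided the non-activatable thioether analogue gives none.
4. If signal shifts to the ribbon subunit, we will mutate its ligands individually in recombinant protein, as one may be unnecessary for labelling.

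Only a substitution that removes labelling under these conditions and preserves assembly will advance to editing.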